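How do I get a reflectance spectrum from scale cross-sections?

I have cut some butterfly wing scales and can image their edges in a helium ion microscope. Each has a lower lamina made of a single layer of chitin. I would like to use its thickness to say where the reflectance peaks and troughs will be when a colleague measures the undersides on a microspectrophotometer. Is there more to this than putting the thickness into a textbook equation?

Your only input is sectioned thickness, and spectra calculated from that tend to come out too blue. With the usual chitin index of 1.56, the shape is right, but measured peaks and troughs lie about 40–80 nm further to the red, as though the lamina were 20–25 nm thicker. You therefore need an empirical correction.

1. Tilt the stage until the visible face of the lamina switches from upper to lower at your measurement site. You are then within about 5° of edge-on. Take at least twelve readings across three scales, treating cover and ground scales separately.
2. Calculate the ideal spectrum. Maxima fall at λ = 2nd·cosθ/(m + ½), where n is 1.56, d is thickness, θ is the internal angle and m is an integer. Average over your thicknesses and the objective's illumination cone. A numerical aperture of 0.5 shortens wavelengths by about 2.5%.
3. **Add 40–80 nm to every peak and trough, and report that range.** A 200 nm lamina gives 416 nm, or about 405 nm through that objective, so tell your colleague to expect roughly 445–485 nm.
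4. If you later fit thickness to spectra, subtract 20–25 nm to estimate what a section would show.
5. Pair sections with spectra at several thicknesses, fit either a wavelength offset or a thickness offset, and test it on specimens you left out. This matters because the figures come mainly from one setup, and other labs' results are mixed.

More careful imaging is unlikely to close the gap. A 5° tilt hides only about 1 nm, and subtracting a metal coating makes the disagreement worse. The cause is unknown, so investigate your preparation if shapes disagree or offsets are erratic, but expect a steady shift.

The correction covers single laminae of 90–260 nm at wavelengths of 400–700 nm. It will not give you the color of the intact wing.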